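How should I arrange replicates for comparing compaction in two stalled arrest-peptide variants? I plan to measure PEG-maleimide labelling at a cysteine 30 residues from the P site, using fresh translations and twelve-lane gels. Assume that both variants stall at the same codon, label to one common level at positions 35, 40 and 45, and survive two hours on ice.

**Best answer**

Replication can't rescue a raw comparison if the samples differ in something else that drives the signal. In this assay, that would be the plateau reached outside the tunnel: an extended chain with a low plateau can look more buried than a compact one.

For that to happen, the plateaus must differ. Yours coincide across three outer positions, so normalising would divide both results by the same number. Lower labelling at 30 therefore does indicate greater protection, consistent with more compaction.

Start with three or four independent translations, label the variants side by side, and load each pair on one gel. Then compare their background-corrected shifted fractions directly, paired by preparation.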